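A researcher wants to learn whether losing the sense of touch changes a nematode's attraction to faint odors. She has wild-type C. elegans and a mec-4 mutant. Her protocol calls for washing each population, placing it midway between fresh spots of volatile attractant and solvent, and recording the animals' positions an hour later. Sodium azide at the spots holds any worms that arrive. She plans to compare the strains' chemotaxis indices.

**1. Why might this protocol underrate the mutant, even if she ignores worms at the origin?**

Washing leaves mec-4 worms clustered for some 15 minutes, so only wild type gets full use of the fresh gradient. Mutants that eventually leave the origin still carry that disadvantage into the count. This effect is reasoned from their behavior and has not been quantified.

**2. In what order should she set up each plate?**

The worms go on first, and excess liquid is removed. Every strain then gets 15 minutes to scatter, or longer if a pilot shows that the slowest needs it. Once she sees that they have separated, she adds 1 µL of odorant and 1 µL of solvent on opposite sides. Each spot receives 1 µL of 1 M azide after another 5 minutes, so that nothing is trapped before odor is present.

**3. When and what should she count?**

She should hold all plates equally long, for over 2 hours at 18–22°C, and count immobilized worms in matching areas at the spots. The index is (odor − control) / (odor + control). Including stragglers would drag a slow strain toward zero.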